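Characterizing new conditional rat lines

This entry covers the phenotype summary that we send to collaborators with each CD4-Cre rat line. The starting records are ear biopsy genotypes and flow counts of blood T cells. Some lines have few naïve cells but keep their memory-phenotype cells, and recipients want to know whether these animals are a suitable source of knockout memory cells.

1. Sort naïve and memory-phenotype cells from both CD4 and CD8 lineages, because rare undeleted cells can refill either one. Include young animals with normal memory frequencies.
2. Test each fraction by PCR for floxed and deleted alleles. Ear DNA cannot show deletion in T cells.
3. If a fraction retains the gene, reject it as knockout material. It indicates that mutants persist or compete poorly, and says nothing about mutant memory.
4. Repeat for each line and age supplied, since this expectation comes from mice and needs checking in rats.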